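Measuring carbon monoxide in a mouse's organ is meant to show whether a drug that slowly releases the gas has arrived. Effective doses can produce no detectable rise, probably because the organ's own large, variable supply obscures the addition. A total is a poor witness to a change in one small share of it.

Exercise

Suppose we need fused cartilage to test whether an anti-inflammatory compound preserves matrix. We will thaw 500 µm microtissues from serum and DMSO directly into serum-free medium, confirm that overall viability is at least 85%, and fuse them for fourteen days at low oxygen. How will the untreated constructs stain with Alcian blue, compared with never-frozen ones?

Solution

Overall viability is another total, in which unaffected material can drown out a local change. The core supplies the background here, while the surface supplies the change. Killing everything within 10 µm of the outside removes only 12% of the cells. The batch would pass, and we might accept defective cartilage as our healthy baseline.

Expect weaker staining, with pale, glycosaminoglycan-poor seams that persist. This comes from knowledge of the tissue: direct dilution can kill the cells that will form its joints, presumably because protein osmotic pressure collapses. Keep protein high while the DMSO leaves, washing each 1 mL vial in 10 mL of warm medium with 90% serum. Then allow five minutes in 50% serum and five in 10% before the serum-free wash.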